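Two hours after non-growing yeast receive carbon-13 formate as their only fuel, their serine is labelled. Keep feeding for three days, though, and most measured metabolites hold less label than at one day, probably because starving cells draw on old carbon.

Now shrink days to minutes. Put trypsin on a kidney tubule, and its sodium current climbs for three to five minutes, then slides, probably as the channels are destroyed. In both experiments, waiting for more gets you less.

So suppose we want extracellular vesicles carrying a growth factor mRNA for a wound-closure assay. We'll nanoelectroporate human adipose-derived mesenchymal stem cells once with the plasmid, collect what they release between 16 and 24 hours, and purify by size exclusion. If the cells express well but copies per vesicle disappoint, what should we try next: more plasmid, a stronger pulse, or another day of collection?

Look at what we never sampled: the hours just after the trigger. When a response is transient, a low late reading may mean that it has already passed. Our pulse is the formate or the trypsin, and our cargo is the label or the current, though each fades for its own reasons. We would blame delivery after throwing out our richest vesicles, and another day would mostly add empty ones.

Try collecting earlier. You couldn't deduce this, but vesicle mRNA here reaches its maximum at about 8 hours, together with cellular mRNA. Particle release peaks around 12, and cargo falls while secretion and expression are still strong. Since we need both cargo and vesicles, measure both, harvesting and replacing the medium every 4 hours from poration. Start by pooling the first 16 hours. If copies per vesicle matter more than total yield, test a cutoff at 8–12.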